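A hurried reader of an anion-exchange trace may call a chain-building enzyme inactive because the starting peak hasn't moved. But alternating neutral and charged additions can offset each other, leaving short products hidden beneath that peak.

Likewise, a gel can overstate how often reverse transcriptase hops to a chosen template, because hops to another copy of its original template give products of similar length. Each readout files different molecules under one familiar name.

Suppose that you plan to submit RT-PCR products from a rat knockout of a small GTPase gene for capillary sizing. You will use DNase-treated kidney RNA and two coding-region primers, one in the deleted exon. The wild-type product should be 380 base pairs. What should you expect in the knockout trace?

Our instrument also sorts along a single axis, so equally long products merge regardless of origin. A second template could be RNA from a retrocopy, a spliced message reinserted elsewhere in the genome. Its peak would make your successful deletion appear ineffective. This happens with mouse Rap1a, but for your rat gene it is only a suspicion.

Expect a flat trace if no transcribed copy matches your primers. Otherwise, a true knockout can show the 380-base-pair peak with clean no-RT controls, and finer sizing won't help. Before submitting, search the available rat assemblies with the spliced mRNA for intronless matches, including inside other genes' introns. If you find any, send both genotypes undigested and digested at a parent-specific site, plus a pure parental digestion control. The diagnostic fragments should be missing from the knockout.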